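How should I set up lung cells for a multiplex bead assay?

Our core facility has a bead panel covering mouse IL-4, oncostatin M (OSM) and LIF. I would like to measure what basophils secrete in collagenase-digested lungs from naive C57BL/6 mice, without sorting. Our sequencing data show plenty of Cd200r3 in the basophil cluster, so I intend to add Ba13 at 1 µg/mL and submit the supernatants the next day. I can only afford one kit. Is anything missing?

Make the anti-FcεRIα antibody MAR-1 your stimulus, and harvest after 3 hours. In lung digests, Ba13 at your dose can leave all three analytes at control levels even though the transcript is present. Nobody knows why, and beads cannot detect cytokine that was never released. MAR-1 induces all three in naive preparations without enrichment, IL-3 priming or IgE loading. Waiting until the next day raises background and can lose the LIF response altogether.

1. Perfuse and mince the lungs. Digest them for 45 minutes at 37°C in supplemented DMEM containing 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing the tissue through an 18-gauge needle at 30 minutes.
2. Filter at 70 µm and lyse the red cells.
3. Seed a 96-well plate with one million cells per well in DMEM with serum, typically 200 µL.
4. Add MAR-1 at 1 µg/mL, and include isotype and unstimulated wells. Ba13 can go in spare wells.
5. Remove the supernatants at 3 hours and run your panel. If persistence matters, prepare separate 24-hour wells, where IL-4 and OSM should still be raised.
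6. Take IL-4 above isotype as your sign of activation. If MAR-1 works and another stimulus does not, suspect that stimulus before the kit or the cell count.
7. Check by flow cytometry for other FcεRIα-positive cells, especially c-Kit-positive mast cells. Neutrophils also transcribe OSM and MAR-1 binds some Fcγ receptors, so proving a basophil source takes depletion or purification.

If you later add a disease group, count its basophils and give it separate isotype wells, since baseline release can shift.

The evidence is limited and results are mixed between labs, so compare both antibodies with an inexpensive IL-4 ELISA before opening your kit. Any attempt to rescue Ba13 with higher doses, plate coating or priming also needs MAR-1 beside it.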